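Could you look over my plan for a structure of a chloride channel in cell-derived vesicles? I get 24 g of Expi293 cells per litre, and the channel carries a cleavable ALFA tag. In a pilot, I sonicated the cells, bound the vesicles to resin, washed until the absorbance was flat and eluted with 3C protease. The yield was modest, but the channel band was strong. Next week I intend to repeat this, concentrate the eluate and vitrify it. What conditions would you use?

I would make one addition, which matters more than the freezing settings: put the eluate through a size-exclusion column and vitrify the void peak. A flat wash baseline does not guarantee good images. Your 3C arrives after washing, and other proteins and fragments can come off with the vesicles. Together they probably create a haze that weakens contrast. A concentrator keeps anything over its cutoff, whereas the column holds small material back as the vesicles pass.

Do everything at 4 °C, using 50 mM HEPES pH 7.4 and 300 mM KCl. Clear your sonicate at 12,000g for 15 minutes, pass it through a 0.8 µm filter and then 10 ml of Q-Sepharose, and bind the flowthrough to your resin. You can add 0.5 mM fluorinated fos-choline-8 during binding, which is too little to form micelles. Wash and cleave as before, setting an aliquot aside.

Take the rest down to 0.5 ml with a 100 kDa regenerated-cellulose concentrator and give it a 2-minute spin at 10,000g. Inject the supernatant onto a Superose 6 Increase 10/300 equilibrated in your elution buffer. Expect the void at about 8.5–9 ml. Pool it and concentrate to around 30 µl in a 0.5 ml, 100 kDa unit. I cannot tell you how much you will lose, so keep the following fractions, where the smallest vesicles may appear.

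Put the sample on ice and freeze right away. Glow-discharge R1.2/1.3 holey carbon grids at 15 mA for 30 seconds, trying some with ultrathin continuous carbon. With the chamber at 4 °C and 100% humidity, apply 2.5 µl once, wait 5 seconds, try blots of 2–5 seconds, and plunge into liquid ethane.

The evidence behind this advice is narrow, so freeze your aliquot too, matching vesicle concentration. Compare contrast, distribution and 2D averages at similar ice thickness. Skip the column in future only if the aliquot does as well. The UV trace will flatter your purity, because vesicles scatter light.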